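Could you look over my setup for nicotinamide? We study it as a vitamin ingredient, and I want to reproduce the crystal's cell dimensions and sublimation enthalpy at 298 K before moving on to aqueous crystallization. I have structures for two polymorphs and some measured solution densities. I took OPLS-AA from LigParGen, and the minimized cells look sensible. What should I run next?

Start by finding out whether your crystal survives thermal motion. LigParGen calculates molecule-specific charges, so treat your files as a different force field from tabulated OPLS-AA. In urea, its much stronger charges seem to destroy crystallinity altogether, leaving a dense amorphous solid despite a plausible minimized cell and cohesive energy. The evidence covers just that compound, and nicotinamide may behave well.

1. Prepare a tabulated control. Much larger charge differences between hydrogen-bonding atoms in your files are a warning.
2. Simulate roughly 5 × 5 × 5 cells with each model for 10 ns or longer at 298 K and ambient pressure, allowing each axis its own scaling.
3. Watch the trajectories, since this decides the matter. Disordered, immobile molecules indicate an amorphous solid, and disordered, mobile ones indicate a melt. Reject either outcome.
4. Once order is confirmed, subtract an isolated molecule's mean potential energy from the crystal's mean per molecule, and compare the magnitude with your enthalpy.
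5. Repeat from your second polymorph and at higher temperatures to reveal trapping.
6. Before attempting crystallization, check solutions up to supersaturation with one water model. High density with sluggish diffusion suggests overbinding.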